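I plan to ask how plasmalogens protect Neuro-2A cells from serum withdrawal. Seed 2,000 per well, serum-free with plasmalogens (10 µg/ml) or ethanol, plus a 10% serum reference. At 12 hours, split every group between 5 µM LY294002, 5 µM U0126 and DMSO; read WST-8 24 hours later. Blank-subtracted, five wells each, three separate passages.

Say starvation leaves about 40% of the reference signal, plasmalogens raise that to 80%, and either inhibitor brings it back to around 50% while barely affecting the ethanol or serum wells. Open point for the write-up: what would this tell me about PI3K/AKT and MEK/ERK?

WST-8 works best as a cell count when each cell reduces the dye at a similar rate and the additives do not reduce it themselves. Neuro-2A cells suit the assay, but they proliferate in serum and tend to slow down and differentiate without it. A rise from 40% to 80% could therefore include more division or more metabolism per cell as well as less death. This limits the wording to viable-cell signal unless counts or a death marker are added, but it does not undo the comparison between inhibitors and DMSO.

Plasmalogens contain an oxidisable vinyl ether, so direct interference with the dye deserves consideration. It would have to supply a signal as large as that of the starved cells and also be largely abolished by two chemically different kinase inhibitors. That is implausible for this lipid at 10 µg/ml.

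The inhibitors could instead be generally toxic, particularly without serum proteins to bind them. The serum-free ethanol wells test this directly and barely change, despite having ample signal left to lose. Off-target action remains possible, especially with LY294002, but 5 µM is a moderate concentration for both compounds, and the selective loss of the plasmalogen benefit fits their intended actions.

The result would support the conclusion that PI3K/AKT and MEK/ERK signalling are both needed for most of the plasmalogen effect. Each inhibitor removes about 30 of the 40 points gained, or roughly three quarters, so neither pathway sustains the full benefit alone. Since inhibition begins at 12 hours, the requirement concerns maintaining protection over the following day. The data would not show whether the pathways act in series or in parallel, or whether plasmalogens activate them, and the remaining 10 points could simply reflect earlier protection or incomplete inhibition. Phospho-AKT and phospho-ERK blots would test activation and confirm inhibition.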